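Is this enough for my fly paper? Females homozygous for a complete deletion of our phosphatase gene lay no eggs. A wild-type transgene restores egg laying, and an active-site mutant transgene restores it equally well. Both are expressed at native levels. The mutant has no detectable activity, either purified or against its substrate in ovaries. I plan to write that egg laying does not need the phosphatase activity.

Write it as planned, showing egg counts alongside the expression and activity data. Disabling an enzyme through several different domains matters when a dead mutant fails to rescue, because the substitution might have disrupted folding or partner binding as well as catalysis. Yours restores egg laying, so it evidently retains whatever the ovary needs. You have also verified its inactivity, and the deletion leaves no endogenous gene to cover for it. The straightforward reading holds: catalysis is dispensable for this phenotype, within your assays' detection limits.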